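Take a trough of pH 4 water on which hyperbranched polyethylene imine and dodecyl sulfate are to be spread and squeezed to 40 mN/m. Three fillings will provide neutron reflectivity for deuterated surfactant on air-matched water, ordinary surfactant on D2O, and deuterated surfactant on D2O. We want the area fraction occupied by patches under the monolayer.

The patch layer's scattering length density differs from water's by Δρ = φs(ρs − ρw) + φp(ρp − ρw), where φ is volume fraction and s, p and w denote surfactant, polymer and water. For deuterated surfactant on D2O, the first term nearly vanishes. In these films that curve resolves no patches, while the others jointly give about 40% coverage. The algebra cannot tell us whether patches are missed or absent.

Therefore compare shared fractions with fits freeing each curve, allowing zero. Separate one only if plausible polymer profiles and proton exchange fractions fail to repair sharing. Require ellipsometric confirmation before claiming an isotope effect.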